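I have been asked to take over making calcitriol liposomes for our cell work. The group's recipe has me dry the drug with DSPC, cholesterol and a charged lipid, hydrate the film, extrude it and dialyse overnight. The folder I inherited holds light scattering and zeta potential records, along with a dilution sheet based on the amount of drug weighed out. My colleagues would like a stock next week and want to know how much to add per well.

First I should replace DSPC with DOPC, unless somebody needs a rigid membrane. That one choice takes expected calcitriol retention from around 2% to around 60%. Changing between anionic DSPG and cationic DPTAP would gain me nothing.

The dilution sheet treats a lipophilic drug as though it all stays with the lipid, which would overstate our DSPC doses roughly fiftyfold. The records in the folder cannot reassure me, since size and zeta potential look much the same whether loading is good or poor.

For planning, I will take the stock in µM as 2.4 × µg added × fraction retained / final mL. If I finish with 1 mL from 50 µg, I can expect about 72 µM with DOPC and only 2.4 µM with DSPC.

Those fractions come from a single laboratory, so I will save samples before extrusion and after dialysis and assay both drug and lipid by reversed-phase HPLC, allowing for volume changes. My colleagues will get volumes calculated from the measured content, plus empty liposomes at the same lipid dose.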